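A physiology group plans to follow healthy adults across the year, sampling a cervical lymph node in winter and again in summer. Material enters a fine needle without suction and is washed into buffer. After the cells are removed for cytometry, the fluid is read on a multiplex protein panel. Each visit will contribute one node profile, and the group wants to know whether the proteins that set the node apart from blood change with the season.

Each reading begins as a tiny volume of node fluid, v, mixed with a volume of blood, b. If a protein's concentrations in them are N and B, flushing with a much larger volume V gives approximately:

C = (vN + bB) / V.

Needles hold microliters and V is 1 mL, so dilution is around a hundredfold. The procedure follows from this.

1. Small v pushes C below detection, and variable v can imitate seasonal change. Choosing the cleaner first pass aims to reduce b but ignores v. Second passes tend to recover more protein, more consistently, so make two passes into the same node with fresh 23G needles at every visit.

2. Successive flushes carry less protein, so pooling raises V faster than the numerator. Flush each needle four times with 1 mL of ice-cold PBS into separate tubes, spin at 400 g for five minutes, pool only cells, and store supernatants at −80°C. **Assay the second pass's first flush.**

3. Redness reflects b and does not measure vN. Record it without rejecting samples on that basis.

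4. Since b cannot exceed the needle's capacity, a needle full of blood approximates the largest blood term. Fill an identical needle by finger prick, flush with 1 mL of PBS, and process identically, in at least a subset. Serum at 1:100 gives a second reference.

5. Apply one detection rule and count proteins detected in the aspirate alone. These point to vN. Corroborate with enriched follicular helper T cells and scarce monocytes, MAIT cells, and Vδ2 T cells.

6. N includes proteins from lymph and damaged cells, so it does not establish secretion. Attribution to an organ needs a node from another region.

The equation cannot prove which pass recovers more. That preference has limited support, and additional passes are untested. Pilot both first flushes on the count, overall abundance, and between-donor correlation, and repeat for suction, other gauges, other sites, or disease.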